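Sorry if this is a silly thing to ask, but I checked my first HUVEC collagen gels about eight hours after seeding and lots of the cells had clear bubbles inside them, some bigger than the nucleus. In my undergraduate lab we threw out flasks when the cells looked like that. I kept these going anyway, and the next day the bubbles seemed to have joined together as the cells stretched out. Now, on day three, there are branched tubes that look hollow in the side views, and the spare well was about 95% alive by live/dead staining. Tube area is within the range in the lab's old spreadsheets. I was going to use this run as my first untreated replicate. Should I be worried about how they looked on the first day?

No, those bubbles were almost certainly the vacuoles that endothelial cells normally make when forming lumens in collagen. They appear within hours, then merge as the cells elongate and connect, just as you saw. Heavy vacuolation in a flask can signal stress, so it was a reasonable thing to ask.

With hollow tubes, 95% viability and tube area in your lab's usual range, go ahead and use this as your first untreated replicate. Keep any early pictures, and image at eight hours in future runs too, since that can help show whether a treatment affects vacuole formation or the later joining into tubes.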